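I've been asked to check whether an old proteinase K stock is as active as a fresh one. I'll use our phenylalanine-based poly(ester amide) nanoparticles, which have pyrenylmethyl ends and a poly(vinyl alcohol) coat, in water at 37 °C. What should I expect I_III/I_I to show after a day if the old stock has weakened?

I'm tempted to equate more activity with more change, but I would be measuring a label's surroundings, and those needn't change steadily as bonds break. If a response overshoots, the leading sample can end up nearer its starting value than the lagging one. My weakened stock could thus look as good as the fresh one, or better, and I'd wrongly keep it.

For these particles I should expect a water-like start near 0.61, a rise to 0.67–0.69, and possibly a partial decline to about 0.65. That decline may reflect fragments clumping, and isn't recovery. Weaker enzyme should show up as a later peak.

I'll run both stocks at 167 µg/mL with 6.5 µg/mL particles, alongside an enzyme-free cuvette. I'll record intact baselines, read frequently through the fresh stock's expected peak at nine or ten hours, and continue until both level off. Then I'll compare peak times.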